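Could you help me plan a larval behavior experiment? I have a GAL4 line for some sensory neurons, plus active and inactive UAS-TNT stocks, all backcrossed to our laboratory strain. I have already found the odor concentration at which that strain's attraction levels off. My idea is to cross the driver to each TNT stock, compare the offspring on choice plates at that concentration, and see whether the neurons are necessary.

Add two crosses, each TNT stock to your laboratory strain. Active TNT stocks can apparently blunt attraction with no driver present, despite backcrossing and even on the wild-type plateau, so your pair could suggest a false requirement. How widely this happens is unknown.

Begin with a concentration series on both driverless groups and the driver with inactive TNT. Lock in the lowest dose that attracts all three strongly and equally. Then assay all four genotypes together. Claim necessity at that dose only if silenced larvae score significantly below both driverless active TNT and driver with inactive TNT.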